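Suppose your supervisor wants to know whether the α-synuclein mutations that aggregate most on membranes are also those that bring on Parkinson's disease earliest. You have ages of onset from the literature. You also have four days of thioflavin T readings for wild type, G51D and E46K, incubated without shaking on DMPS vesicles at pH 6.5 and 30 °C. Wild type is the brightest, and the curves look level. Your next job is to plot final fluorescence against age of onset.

That plot could come out backwards. These mutants can stall for 200–300 hours, then outshine wild type fiftyfold or more. So first repeat the plate. Record at least 400 hours, allow for 600, and keep the wild-type plateau below 1% of your detector's range. Take a starting circular dichroism spectrum, then spectra and electron micrographs every 200 hours, because structure changes beneath flat traces. Rank at several shared times before attempting your correlation. Even then, remember that brightness does not measure yield, and nobody knows whether these late fibrils matter in patients.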